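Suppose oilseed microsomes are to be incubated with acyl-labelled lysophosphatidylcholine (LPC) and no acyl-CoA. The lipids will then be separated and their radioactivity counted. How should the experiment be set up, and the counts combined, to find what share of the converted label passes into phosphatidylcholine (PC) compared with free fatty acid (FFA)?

Measure the endogenous LPC and add a similar amount. PC formation and hydrolysis compete for LPC, so their shares can depend on dose. Limited evidence with oleoyl-LPC in safflower indicates that a large excess can yield mainly FFA.

Labelled diacylglycerol (DAG) probably comes from new PC, so label that entered PC is estimated by PC + DAG. With T = PC + DAG + FFA, the share is (PC + DAG)/T. Report PC/T too.

Compare your usual dose with 1 and 10 times the pool at fixed protein. If the share shifts, work near the pool.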